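Optical density is meant to tell you how well bacteria are growing: more cells, less light through the tube. But in dark liquor made from wood, bacteria can also lighten the liquid, probably by breaking down its ingredients. Lost colour cancels gained cloudiness, and a growing culture can look idle. Whenever target and surroundings share a reading, a change in either is attributed to the target.

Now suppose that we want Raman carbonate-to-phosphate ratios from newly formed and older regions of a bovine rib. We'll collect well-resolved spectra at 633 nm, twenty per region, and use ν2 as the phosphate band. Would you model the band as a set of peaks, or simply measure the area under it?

Again one number covers two materials, in proportions that vary. The mineral is our bacteria, and the organic matrix is our liquor. You couldn't guess where it contributes, so I'll tell you: it makes a shoulder near 393 cm⁻¹. Count that, and the denominator swells, especially in young, poorly mineralised bone, which looks poorer in carbonate than it is.

The microbiologist can spin out the cells and read the liquid alone. We can't spin down a spot of bone, so we take the modelling route. Keep your baseline anchors off the shoulder, or you'll subtract phosphate. Fit 375–500 cm⁻¹ with five Gaussians, an organic one near 392 cm⁻¹ and four for phosphate, starting around 420, 430, 450 and 460. Add up the last four, and divide carbonate by that.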